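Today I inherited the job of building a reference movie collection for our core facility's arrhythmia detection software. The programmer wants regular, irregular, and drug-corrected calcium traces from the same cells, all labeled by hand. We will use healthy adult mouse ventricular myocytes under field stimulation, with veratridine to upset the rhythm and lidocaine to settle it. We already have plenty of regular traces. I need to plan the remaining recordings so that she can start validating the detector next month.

The customary move would be to copy a micromolar veratridine dose from voltage-clamp work, but that would probably give me a collection of dying cells. Clamping fixes voltage and the pipette dialyzes sodium. My cells will instead keep gaining sodium as they beat, and the exchanger will turn that into calcium loading. Channel potency could mislead me by two orders of magnitude or more, and a hypercontracted cell will never supply a corrected trace.

First, I will load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes, stimulate at 1 Hz about 10% over threshold, and film in dim light at no less than 20 Hz. Only steady cells without spontaneous activity qualify.

Second comes the step that decides whether the collection is usable. I will try 20 nmol/L veratridine, expecting stray transients within minutes. Creeping contracture means I go down, while continued regularity means a small step up. I want recurring events in cells that last the whole session. Support for that figure is slim and confined to male mouse cells, so I must check it on our rig.

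Third, each cell goes through control solution, veratridine, veratridine with 50 µmol/L lidocaine, and veratridine once more. Each treatment flows for longer than two minutes, and I keep its final 50 seconds as an unbroken movie with stimulus times. Averaging would erase what the detector has to find.

Fourth, I label every peak lacking a stimulus, compare counts within cells, and compute 1 − (mean count with lidocaine added)/(mean count in veratridine alone). The software should reproduce that value. Correction may be partial, so leftover events need labels too.

Finally, I will check that events come back after lidocaine leaves, which argues against rundown, and film lidocaine alone for effects on normal transients. Suppression would support sodium channel involvement, but I could not label it selective late current block without measuring late current, peak current, and exchange separately.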